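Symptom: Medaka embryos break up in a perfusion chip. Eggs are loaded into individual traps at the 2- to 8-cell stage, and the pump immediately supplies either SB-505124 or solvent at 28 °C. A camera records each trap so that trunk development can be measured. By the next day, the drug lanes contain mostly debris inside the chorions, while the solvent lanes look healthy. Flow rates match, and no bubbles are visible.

Check the stage at which drug reached the traps. Medaka disintegrate when exposed before the blastula stage, although zebrafish tolerate this, so merely diluting the feed may not help. Perfuse plain medium until the camera shows blastulae, usually 6–8 hours after fertilization, and exclude stragglers. Switch to 7.5 µM ahead of gastrulation and maintain that supply. A successful run leaves intact embryos with somite loss, severe central nervous system defects and often cyclopia. Support for these settings is limited, so verify them on one chip, recording survival and phenotype separately.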